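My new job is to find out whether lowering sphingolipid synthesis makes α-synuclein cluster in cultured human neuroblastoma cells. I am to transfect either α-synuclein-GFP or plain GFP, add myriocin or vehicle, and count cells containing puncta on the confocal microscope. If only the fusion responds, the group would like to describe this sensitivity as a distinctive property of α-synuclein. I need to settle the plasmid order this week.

A punctum appears wherever tagged protein collects, whatever brought it there. Since α-synuclein binds membranes and plain GFP does not, a difference between them could reflect membrane association alone.

That is a real problem in budding yeast. There, myriocin drives overexpressed GFP with a short plasma membrane anchor into inclusions in most cells, just as it does α-synuclein, while soluble GFP remains diffuse. I cannot assume human cells do the same, because that is still an open question. One more construct will let me check.

I need GFP with a short anchor suited to mammalian cells, and I must see it at the plasma membrane in vehicle. Then I will express all three proteins at similar levels and count puncta with and without drug. Plain GFP stays in to cover GFP expression itself.

If anchored GFP stays put while α-synuclein clusters, our claim gains support. If both cluster similarly, I will not describe the puncta as specific to α-synuclein. I am adding the anchored construct to the order.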